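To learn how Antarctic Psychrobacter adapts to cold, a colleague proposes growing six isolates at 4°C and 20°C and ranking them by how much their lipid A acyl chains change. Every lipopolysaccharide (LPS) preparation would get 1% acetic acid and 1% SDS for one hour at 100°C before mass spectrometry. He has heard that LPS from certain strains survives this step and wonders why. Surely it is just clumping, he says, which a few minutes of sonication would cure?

Clumping is a reasonable guess, but so is a difference in the core polysaccharide, and he should not build the project on either. What is established is that LPS from one Burkholderia pseudomallei strain survives the usual hour although that of several others is cleaved. It yields to 4% acetic acid and 4% SDS over four hours. Psychrobacter need not behave this way, but sonicating the tubes would not show whether it does.

His ranking depends on the answer. A poorly cleaved sample could give a weak or unrepresentative spectrum, while an overtreated one could lose acyl chains and appear to have remodeled its membrane.

First, and most importantly, he should test a small amount from each isolate. I would include both growth temperatures, in case the preparation matters. He should apply his planned treatment alongside an LPS that he knows is readily cleaved, then load equal amounts before and after treatment for SDS-PAGE with silver staining. He is looking for loss of the O-antigen ladder or, with rough LPS, of the intact band.

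Second, anything that persists needs a time course at 100°C with acid and SDS both doubled to 2%. He should collect gel samples hourly for about four hours, and repeat at 4% if none clears.

Third, wherever he escalates, he should prepare LPS independently, heat it in 1 M acetic acid at 100°C for 1.5 to 4 hours, and check that the two spectra agree.

Fourth, because two acid treatments can agree and both be damaging, he should expose the readily cleaved LPS to the standard and the stronger conditions. Any loss of acyl chains, phosphate (80 Da) or aminoarabinose (131 Da) there marks a change he cannot simply credit to cold adaptation.

He can start the cultures now, but should hold the main LPS samples until the gels identify the least severe treatment that cleaves each.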